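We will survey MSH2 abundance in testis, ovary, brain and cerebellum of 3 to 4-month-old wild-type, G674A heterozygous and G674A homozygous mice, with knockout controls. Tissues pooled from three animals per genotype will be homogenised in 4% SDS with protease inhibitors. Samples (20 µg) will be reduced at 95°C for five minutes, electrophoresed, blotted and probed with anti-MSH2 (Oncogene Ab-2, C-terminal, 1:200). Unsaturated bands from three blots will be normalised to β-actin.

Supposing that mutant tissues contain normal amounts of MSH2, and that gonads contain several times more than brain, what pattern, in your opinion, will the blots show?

Band intensity should follow MSH2 abundance provided that extraction and detection are comparable between samples. Homogenisation in 4% SDS recovers nuclear proteins efficiently, and heating with reductant removes folding differences between normal and mutant MSH2.

The substitution could conceivably weaken antibody binding, making normal amounts of mutant protein look low. On a denaturing blot, however, this would essentially require residue 674 to lie within the short sequence recognised. That residue is in the ATP-binding loop, about 260 residues from the end of the protein. A C-terminal immunogen could include it, but the epitope would have to cover that exact position and be sensitive to one added methyl group. This is unlikely. A second antibody would be worthwhile only if the signal unexpectedly fell from wild type to heterozygote to homozygote.

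Normalisation is another possible source of distortion, since β-actin per microgram of protein varies between organs. To erase the supposed difference, gonads would need several times more actin than brain. All four tissues express it abundantly, so a modest shift in the ratios is more likely, and genotype comparisons within a tissue are unaffected. A total-protein stain would refine the comparison between organs.

The blots should therefore show a band at about 100 to 105 kDa, strong in testis and ovary and several times weaker in brain and cerebellum. Within each tissue, wild-type, heterozygous and homozygous samples should have bands of the same mobility and similar normalised intensity. Knockout lanes should lack that band while retaining β-actin at about 42 kDa. This pattern would show that the mutant protein is present at normal steady-state levels, without establishing that it functions in repair.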